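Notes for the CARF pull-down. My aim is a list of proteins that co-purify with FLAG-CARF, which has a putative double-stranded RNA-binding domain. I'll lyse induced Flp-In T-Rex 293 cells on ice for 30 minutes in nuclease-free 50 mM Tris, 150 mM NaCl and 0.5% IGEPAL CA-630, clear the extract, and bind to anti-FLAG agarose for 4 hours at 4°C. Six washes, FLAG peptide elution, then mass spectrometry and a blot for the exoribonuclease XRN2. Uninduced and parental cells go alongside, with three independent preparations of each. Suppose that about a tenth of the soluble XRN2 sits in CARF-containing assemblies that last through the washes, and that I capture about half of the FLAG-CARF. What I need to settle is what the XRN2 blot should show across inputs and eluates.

If a tenth of the soluble XRN2 is in wash-resistant CARF assemblies and I capture half of the FLAG-CARF, I get about 5% of the starting XRN2 on the beads. That assumes those assemblies contain tagged CARF and are captured about as well as the rest of the bait. A buried tag or incomplete peptide elution would lower the yield, but I have no reason to expect the severe loss needed to erase a band at that level.

Could RNA be holding the two together? Both may bind it, and my buffer does nothing to remove it. The controls would not cancel this, since they lack the bait that brings the RNA down. But even if every assembly were RNA-bridged, the XRN2 would still co-purify, and I have already supposed that the assemblies survive washing. An RNase comparison would matter for a later claim about protein contact, but it changes neither this prediction nor my aim.

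What else differs between my samples and controls? Induced cells have seen the inducer and carry extra CARF, which could shift soluble XRN2 levels. Background binding would have to rise many times over to mimic this recovery, though, and the inputs would reveal a shift large enough to do that. Uninduced cells may also leak a little FLAG-CARF, so the parental line is my true resin blank.

I therefore expect XRN2 at roughly 110 kDa and similar strength in all inputs, a clear band in all three induced eluates, little or none in the uninduced eluates, and essentially none in the parental ones. The induced eluate should hold roughly 5% of the total input XRN2, or somewhat less after elution losses. If I load 1% of the input beside 20% of the eluate, the bands should be about equal. The flow-through should keep about 95% and look essentially undepleted.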